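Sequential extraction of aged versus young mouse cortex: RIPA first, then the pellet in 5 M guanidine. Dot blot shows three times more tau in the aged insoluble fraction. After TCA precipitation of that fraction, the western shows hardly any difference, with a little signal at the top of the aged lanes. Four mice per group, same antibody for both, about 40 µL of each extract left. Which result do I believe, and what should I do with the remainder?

My bet is that the dot blot is closer to the truth and the western is under-reporting, but I wouldn't quote threefold yet. TCA pellets redissolve poorly, and the signal at the top of the aged lanes suggests aggregated tau that barely entered the gel. The main alternative is dot blot background, especially if an anti-mouse secondary is detecting endogenous IgG, which can be higher in aged brain. Unequal protein input could also inflate the difference.

Check the dot blot first, using about 5 µL per mouse. Spot three twofold dilutions on duplicate nitrocellulose membranes, keeping guanidine the same in every spot. Stain for total protein, then probe one membrane normally and the other with secondary alone. If the aged signal persists without primary, switch to a rabbit anti-tau or a directly labelled primary. If the difference needs the primary and holds in the linear range for equal tissue input, it is probably real.

Then repeat the western with 15 µL each, trying one aged and one young sample first. Add nine volumes of cold ethanol, leave overnight at −20 °C, spin at top speed for 20 minutes and wash with cold 90% ethanol, since leftover guanidine precipitates SDS. Dry only briefly, then dissolve in sample buffer containing fresh 8 M urea, 2% SDS and 50 mM DTT for an hour at room temperature, with sonication. Don't boil it, as hot urea modifies proteins. Run a gradient gel, wet transfer with the wells and any stacker attached, and quantify the whole lane. You can requantify your existing blot that way today.

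If those pellets won't dissolve, try loading the other extracts directly on a Laemmli gel, all diluted to 3 M guanidine and boiled in urea-free sample buffer. Run at 80 V until precipitate forms in the wells and the dye enters the stacker, then switch off, flush the wells, replace the running buffer and continue. Flushing could remove aggregated tau, so check recovery with a tau-positive control, with and without guanidine.

Freeze the remaining 20 µL at −80 °C. If the blots still disagree, use it for a total tau ELISA that recognises mouse tau, diluting the guanidine to the kit's limit and matching it in the standards. That avoids precipitation altogether, so it makes the best tiebreaker.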